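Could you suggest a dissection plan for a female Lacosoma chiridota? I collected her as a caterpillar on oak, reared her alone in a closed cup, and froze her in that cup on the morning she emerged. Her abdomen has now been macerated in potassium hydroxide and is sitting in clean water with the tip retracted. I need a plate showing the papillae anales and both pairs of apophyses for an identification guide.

Mimallonid females can carry loose setae, apparently acquired during mating, in pouches that may largely empty when the terminal segments are extended. That is why a female who may have mated is photographed before cleaning or extension, and anything expelled is saved. Yours emerged alone and never met a male, so she has no transferred setae to lose. Go ahead with the ordinary preparation. Brush away the scales, extend the segments gently while they are soft, stain lightly, and photograph her submerged from above and below. Store the preparation in glycerol.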